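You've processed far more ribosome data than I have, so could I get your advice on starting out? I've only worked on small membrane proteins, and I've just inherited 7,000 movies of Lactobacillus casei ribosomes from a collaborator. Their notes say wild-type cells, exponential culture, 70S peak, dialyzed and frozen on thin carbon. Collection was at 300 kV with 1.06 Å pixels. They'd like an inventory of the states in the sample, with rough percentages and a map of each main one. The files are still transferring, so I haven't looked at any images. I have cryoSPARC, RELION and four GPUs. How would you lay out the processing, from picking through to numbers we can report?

I'd count monomers and dimers, build one clean consensus refinement in cryoSPARC, then classify by large motions first and ligands second. Try the early steps on 500 movies while the rest transfer.

1. Get the gain reference, total dose and Cs, and ask about the buffer and any antibiotics.
2. Run patch motion and patch CTF, dropping bad ice and fits worse than about 6 Å. Carbon flatters the fits, so inspect a few dozen images yourself.
3. Hand-count 100S dimers (D) and monomers (M) in those images. L. casei has the long hibernation factor HPF, so even a log-phase 70S peak may be rich in dimers, probably through pairing after fractionation.
4. Blob pick at 200 to 300 Å, then repick with your own templates. Extract in a 400 pixel box, binned to 128. Process any pairs in a doubled box too, picking manually if picks land off center. True dimers share a consistent contact between their 30S subunits.
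5. Remove only obvious junk in 2D. Clean by ab initio and heterogeneous refinement with 70S, 50S and junk classes, which helps preserve rare states.
6. Refine all the 70S together, re-extracted at about 2 Å per pixel, and check for preferred orientation.
7. Classify without alignment into about ten classes to separate 30S rotation and head swivel. RELION is a good alternative if classes won't separate, starting at T = 4 and trying up to about 20.
8. Subclassify with soft masks over the tRNA sites and factor binding site, using four to six classes. Expect classical and hybrid tRNA states, vacant ribosomes and possibly ones carrying HPF or other factors. Use 3D variability to look for anything missed.
9. Merge equivalent classes, re-extract unbinned and refine each, with CTF refinement and reference-based motion correction. Dimers flex, so mask one ribosome. Around 20,000 particles often gives 3 to 4 Å. Dock known bacterial structures to name the states.
10. Repeat the classification three times with different seeds and class counts. Report each state as a percentage of clean 70S, with its range and an unassigned category. Separately list free 50S and the fraction of ribosomes in dimers, 2D/(2D+M).

Allow two to three weeks, and record particle counts at every branch for the methods figure. Present the numbers as describing this grid, since taking the 70S peak excludes polysomes and dialysis lets factors and tRNAs fall off.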